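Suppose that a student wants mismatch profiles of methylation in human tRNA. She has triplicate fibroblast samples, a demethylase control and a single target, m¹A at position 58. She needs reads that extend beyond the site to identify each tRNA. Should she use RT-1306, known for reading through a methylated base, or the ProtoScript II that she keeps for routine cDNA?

Choosing an enzyme by reputation calls for asking where the reputation was earned. It can mislead when it is carried from one substrate to another, because bypass of one modification need not predict bypass of the next. At m³C, for example, the unpromising M-MuLV derivative ProtoScript II reads through well at 42 °C in its standard buffer with 1 mM dNTPs, and can give slightly more mismatches than RT-1306.

That mistake requires a change of substrate, and there is none here. Her target is m¹A, the very base that RT-1306 was evolved to read through and miscopy. She should use RT-1306 under its established conditions and score demethylase-sensitive mismatches at position 58.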